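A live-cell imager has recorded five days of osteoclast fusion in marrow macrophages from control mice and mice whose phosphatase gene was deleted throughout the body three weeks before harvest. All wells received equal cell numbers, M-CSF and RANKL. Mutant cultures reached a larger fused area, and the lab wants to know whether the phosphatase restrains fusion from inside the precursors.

Fusion reflects both a cell's genes and its former surroundings, so the observed gap equals intrinsic effect plus carry-over. Defined medium leaves carry-over in place, and it could be the entire gap. These movies therefore cannot support an intrinsic role.

To cancel history, split macrophages from tamoxifen-naive floxed CreERt2 mice between 4-hydroxytamoxifen and vehicle, verify deletion, then add RANKL and image. Calculate treated minus vehicle, and subtract the same difference in Cre-negative littermate cells. Reproducing the gap supports intrinsic action, while a tight interval around zero favours other cells.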